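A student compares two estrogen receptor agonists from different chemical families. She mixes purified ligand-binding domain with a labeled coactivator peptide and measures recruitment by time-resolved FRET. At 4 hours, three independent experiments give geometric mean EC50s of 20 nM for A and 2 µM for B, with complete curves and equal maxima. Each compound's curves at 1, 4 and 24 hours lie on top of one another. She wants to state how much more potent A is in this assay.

Question 1. When can dividing two EC50s from one endpoint mislead, and does that apply here?

It can mislead when the response is still developing, as when cells secrete a reporter that collects in the medium. A slower agonist may then continue to gain apparent potency after a faster one has nearly finished, so their ratio depends on the hour of measurement. Different chemical families and widely separated EC50s would make that worth checking. Here, however, FRET reports the amount of complex present at the moment of reading, and both curves are unchanged from 1 to 24 hours. The mixtures have reached equilibrium, so ordinary division is appropriate.

Question 2. How should she calculate the relative potency and its uncertainty?

She should fit each 4-hour curve with a four-parameter logistic model and calculate d = log10(EC50_B / EC50_A) within each experiment, using the same units for both compounds. She then averages the three values of d and raises 10 to that mean. This is equivalent to dividing the geometric means, so the estimate is 2,000 nM / 20 nM = 100.

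For a 95% confidence interval, she takes the mean of d plus or minus 4.30 × SD / √3, where SD is the standard deviation of d and 4.30 is the t value for two degrees of freedom. Raising 10 to each limit converts the interval to a fold difference.

Question 3. What should she report, and does she need more experiments first?

She can report that A is 100 times more potent than B at recruiting this coactivator peptide at equilibrium, giving the interval and the assay conditions. She needs no additional incubation times or onset measurements, because any difference in how fast the ligands bind has already played out before her reading. The single ratio answers her question.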